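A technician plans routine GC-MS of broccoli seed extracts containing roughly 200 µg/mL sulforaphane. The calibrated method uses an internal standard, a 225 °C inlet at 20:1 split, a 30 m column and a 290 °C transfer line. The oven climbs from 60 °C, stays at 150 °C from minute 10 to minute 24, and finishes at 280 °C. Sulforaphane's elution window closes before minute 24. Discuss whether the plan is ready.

Model answer: A fragile analyte passes through several hot zones, and an analysis that changes its analyte can underreport it while inventing other constituents. Similarly, a venom enzyme preparation used to make a phosphorylated lipid can also remove its phosphate, probably through a contaminating enzyme.

Substantial sulforaphane breakdown needs both heat and time. Minutes in a column at about 170 °C or above can supply both, producing a broad hump of 3-butenyl isothiocyanate just before the parent peak.

In this schedule, however, sulforaphane leaves while the oven is still at 150 °C, where column breakdown is undetectable. It never experiences the final ramp. The split inlet degrades under 1%, and the brief transfer at 290 °C causes no detectable loss. The technician should run the method as written.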